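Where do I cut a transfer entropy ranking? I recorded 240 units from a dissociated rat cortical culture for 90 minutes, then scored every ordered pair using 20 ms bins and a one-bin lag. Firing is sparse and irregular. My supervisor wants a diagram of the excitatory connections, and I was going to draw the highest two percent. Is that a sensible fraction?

Best answer: Scores like yours arise whenever one unit helps predict another, whether it predicts firing or silence. The top two percent can therefore contain many anticorrelated, mostly unconnected pairs, even if every cell is excitatory. Conditioning on the target's past doesn't prevent this.

Tabulate each source's binary state against its target's next state, and calculate n11·n00 − n10·n01, where n counts each combination and 1 means firing. Report what share of your tail is negative, then retain only positive pairs. If that share is large, you may get several times as many connections at equal precision, a bigger benefit than background correction usually brings. Don't label the rejects inhibitory, since missing excitation can look similar.

Before deleting anything, consider delays, because a mismatched lag can turn a true synapse negative. With precise spike times and variable delays, scan lags in roughly 1 ms bins and read the sign at each cross-correlation peak. That combination is untested, so try it on simulated cultures with known wiring, and use those to set your cutoff too.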